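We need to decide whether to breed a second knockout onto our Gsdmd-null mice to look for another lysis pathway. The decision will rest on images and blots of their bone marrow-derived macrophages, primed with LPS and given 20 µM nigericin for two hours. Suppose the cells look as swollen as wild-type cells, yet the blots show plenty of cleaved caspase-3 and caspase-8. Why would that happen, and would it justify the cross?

Nigericin does produce that combination in these cells, while ATP gives the same cleavage with shrinkage and apoptotic bodies. The reason is unresolved. Osmotic effects might conceal an apoptotic shape, or caspase-3 might cause real lysis through gasdermin E.

Because the outcome isn't uniform among labs, compare triggers yourself. Prime both genotypes with 100 ng/mL LPS for three hours, including a caspase-3/7 reporter and 0.1 µg/mL propidium iodide during the final two. Record several hours from adding nigericin or 5 mM ATP, alongside LPS-only wells and ATP wells with an NLRP3 inhibitor. Reporter signal that clearly precedes leakage favors apoptosis, but positivity alone also occurs in pyroptosis.

If reporter-positive knockouts swell with nigericin and shrink with ATP, and inhibition prevents lasting fragmentation, adopt ATP for morphology. That outcome shows that appearance depends on the trigger, without revealing why or how the nigericin-treated cells die.

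Don't start breeding on swelling alone. If nigericin-induced lysis is your real interest, first deplete gasdermin E in cultured knockout cells and measure membrane leakage directly.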